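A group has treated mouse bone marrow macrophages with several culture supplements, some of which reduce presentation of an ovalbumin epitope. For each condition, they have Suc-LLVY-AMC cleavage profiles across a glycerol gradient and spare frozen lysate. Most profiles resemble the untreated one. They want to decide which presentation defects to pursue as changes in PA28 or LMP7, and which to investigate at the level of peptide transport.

Blot all the lysates for PA28 and LMP7 before assigning any defect to transport. The reason follows from how the signal arises.

Peak activity is approximately A = Σ nᵢkᵢ, where nᵢ counts each kind of proteasome and kᵢ is its cleavage rate. Losing a component converts particles into other kinds. If n particles convert, then ΔA = n(k_after − k_before).

A hybrid that loses PA28 keeps its activating 19S cap. If 19S-capped particles dominate, ΔA will be small. This explanation is untested, but fits the limited evidence that gradient activity barely changes.

A core made without LMP7 receives β5, which also cleaves the substrate. The equation therefore guarantees no decrease. Findings across labs conflict even on direction, for unknown reasons.

Thus A_sample/A_control ≈ 1 cannot establish that either protein is present. Measure that ratio and its scatter in wild-type, PA28-deficient and LMP7-deficient cells to learn what it means in your preparation.

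Pursue conditions with depleted bands as proteasome candidates, whatever their profiles. Those with normal bands and activity are better candidates for transport experiments, although native gels are needed to check PA28 docking.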